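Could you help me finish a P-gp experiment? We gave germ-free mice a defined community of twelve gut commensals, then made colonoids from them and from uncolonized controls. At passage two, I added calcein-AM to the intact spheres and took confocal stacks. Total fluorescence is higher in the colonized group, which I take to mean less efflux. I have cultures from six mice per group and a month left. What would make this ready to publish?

Drop the claim of less efflux for now. Commensals can induce carboxylesterases, which generate calcein fluorescence, together with P-gp, so signal and pumping can rise together. Your spheres also retain exported substrate in their lumens. Efflux could be higher, lower or unchanged.

Spend the month growing each mouse's cells as tight, polarized monolayers on inserts. Use digoxin, which needs no activation, and divide basolateral-to-apical permeability by the reverse, with and without tariquidar. Compare the inhibitor-sensitive efflux between groups. Test calcein-AM hydrolysis in lysates too, since the esterase explanation remains a hypothesis.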